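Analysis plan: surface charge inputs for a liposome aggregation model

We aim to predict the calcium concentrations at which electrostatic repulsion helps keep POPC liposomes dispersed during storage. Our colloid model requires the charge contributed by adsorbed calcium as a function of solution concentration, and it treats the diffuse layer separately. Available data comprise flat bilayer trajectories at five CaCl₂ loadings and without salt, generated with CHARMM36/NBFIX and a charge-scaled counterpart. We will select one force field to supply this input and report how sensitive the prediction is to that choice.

Adsorbed charge is commonly obtained by integrating the interfacial peak of the ion density profile. That integral includes hydrated ions lying at the same depth as coordinated ones. Because NBFIX weakens direct coordination, the force fields can yield similar peaks with very different bound populations, making our prediction appear falsely insensitive to the choice.

**Primary quantity.** An ion will be classed as bound when its minimum periodic distance to any phosphate or ester carbonyl oxygen is below the first minimum of the calcium–oxygen radial distribution function, approximately 0.325 nm. We will verify this distance for both models and test small variations. Each ion will contribute once per frame. The time average divided by the lipids in both leaflets gives the coverage, b.

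**Concentration.** Each run will provide one point of b against bulk concentration, calculated as 55.5 M × N(calcium)/N(water) in the region farthest from the membrane. Nominal loading is unsuitable because binding depletes the solution unequally.

**Model selection.** Both curves will be compared with an experimental isotherm. We anticipate a modest shortfall with scaled charges and a large one with NBFIX. Separately, we will calculate headgroup α and β C–H order parameters, S = ⟨3cos²θ − 1⟩/2, with θ between bond and bilayer normal. Changes from the salt-free run that are weaker than NMR changes at matching bulk concentration will support a finding of underbinding.

**Sampling.** Runs lacking repeated binding and release will be extended, even when b is stable.

**Propagation.** The calcium contribution to surface charge will be σ = 2eb/A, where e is the elementary charge and A is the area per lipid. We will run the colloid model with both curves. Profiles will inform only the treatment of water-separated ions.

**Scope.** Formulations containing phosphatidylserine will require a new comparison that includes carboxylate oxygens, with no presumption that NBFIX binds less.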